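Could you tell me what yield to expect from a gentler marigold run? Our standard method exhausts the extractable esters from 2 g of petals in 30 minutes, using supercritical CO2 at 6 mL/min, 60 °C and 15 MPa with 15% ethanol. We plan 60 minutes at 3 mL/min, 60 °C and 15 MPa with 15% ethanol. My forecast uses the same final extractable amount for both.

Borrowing an endpoint makes me pause, because a model with a mistaken fixed part shifts the error into its other estimates. Imposing discrete generations on a continuous culture, for instance, can inflate the estimated rate at which a strongly beneficial variant arises.

In extraction, that trouble needs a change in the fluid's strength. Less modifier can lower the plateau, leaving extra time little to recover. Findings differ between labs, and weak runs sometimes nearly catch up, so anyone cutting ethanol should check the new condition's own curve.

Your composition, temperature and pressure all stay the same, however. Each gram still receives 90 mL of the same fluid, with longer for diffusion. Keep the shared plateau, expect about your standard yield, and run it as planned.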